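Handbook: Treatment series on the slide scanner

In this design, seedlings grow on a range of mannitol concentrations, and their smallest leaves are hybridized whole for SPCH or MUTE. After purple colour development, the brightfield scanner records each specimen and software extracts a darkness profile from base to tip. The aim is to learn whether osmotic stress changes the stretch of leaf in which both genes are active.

1. Treat scanner profiles as a survey. Dispersed SPCH cells may yield no visible precipitate, so a treatment that merely thins them out could seem to shorten the domain and separate it from MUTE. Lowering the software threshold cannot recover unstained cells.
2. Hybridize new primordia from every condition, including untreated ones. Separate DIG hybridizations suffice because the question is regional.
3. Quench with hydrogen peroxide, block, and detect using mouse anti-DIG, a peroxidase-conjugated secondary and Alexa Fluor 488 tyramide, with washes between. This matters most, because amplification can reveal single cells. Sense controls must remain empty.
4. Leave samples in ClearSee containing 1% Calcofluor White for two days, so that dots can be assigned to cells.
5. Move to the confocal and cover the whole leaf, since any missed cells lie where the scanner saw nothing.
6. Divide each positive epidermal cell's distance from the base by leaf length, and compare the genes' shared range among similarly sized leaves.
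7. Compare these ranges with the scanner's for each condition. Missed domains are thinly documented, and no standard adjustment exists.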